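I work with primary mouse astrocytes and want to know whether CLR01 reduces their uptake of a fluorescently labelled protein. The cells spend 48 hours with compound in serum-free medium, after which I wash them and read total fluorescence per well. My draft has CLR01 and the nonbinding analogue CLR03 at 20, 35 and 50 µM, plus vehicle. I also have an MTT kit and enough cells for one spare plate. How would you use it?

Spend that plate finding out how much of each compound your astrocytes tolerate, especially CLR03. Despite being the negative control, it can be the more toxic of the pair. Human fibroblasts without serum can lose MTT viability within a day above 16.7 µM CLR03, yet tolerate 50 µM CLR01. All your planned doses exceed that figure. It is thinly supported and may not transfer to astrocytes over two days, so you need your own.

First, seed the spare plate at your usual density. Apply each compound at 2, 5, 10, 15, 20, 35 and 50 µM for the full 48 hours in the uptake medium. Read MTT and count nuclei in sister wells, since metabolism can change without cell loss.

Second, apply a cutoff that you have written down in advance, such as 90% of vehicle, to obtain one upper limit per compound.

Third, put your paired comparisons beneath both limits. This may mean adding 5 and 10 µM of each. To see why, suppose CLR01 left 40% of the fluorescence while CLR03 left 60% of the cells. The ratio would be about 0.4/0.6, and a 60% reduction would look like a third. If CLR03 passes at every dose, you can pair them all.

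Fourth, keep the higher CLR01 doses that the cells tolerate, but analyze them against vehicle with viability measured alongside. Do not borrow a lower CLR03 dose as their control. If uptake falls only there, say that you have not tested whether it requires the binding cavity.

Finally, inspect the CLR03 wells in each experiment. Fewer nuclei together with less fluorescence calls for a lower dose. Fluorescence per nucleus will not solve this, because stressed astrocytes may take up protein differently. Avoid rescuing them with serum, which can interfere with CLR01, and repeat the pilot for a new compound batch.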